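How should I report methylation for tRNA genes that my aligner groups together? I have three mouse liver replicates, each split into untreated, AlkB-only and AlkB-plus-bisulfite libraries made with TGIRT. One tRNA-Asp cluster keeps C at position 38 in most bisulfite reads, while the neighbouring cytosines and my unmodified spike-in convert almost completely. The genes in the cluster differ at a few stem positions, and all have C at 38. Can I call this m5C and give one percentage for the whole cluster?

Most people would start by calculating C/(C+T) in the bisulfite reads, and for your site that is the right estimate.

Pooling causes false calls when some expressed members encode U at the position where others encode C. A modified uridine, notably acp3U at 20, 20a or 20b, survives AlkB and is often read as C after TGIRT, so it gets scored as a cytosine that resisted conversion. Retention is then roughly f·m + (1−f)·e, where f is the share of transcripts encoding C, m is their conversion-resistant fraction, and e is the rate at which the U transcripts read as C.

All your genes have C at 38. That makes f equal to 1, so the uridine term disappears and retention estimates m directly. The stem differences do not change this. Go ahead as follows.

1. Count the C and T calls at position 38 in each bisulfite library, using your normal mapping and base quality filters.
2. Calculate C/(C+T) for each replicate, and keep the coverage alongside it.
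3. Look at the same position in the untreated and AlkB-only libraries. It should read cleanly as C in both. Mismatches that vanish with AlkB would suggest m3C and deserve a separate look.
4. Record the conversion background. A run of retained Cs along a stem would suggest incomplete conversion, but your neighbouring cytosines and spike-in convert well.
5. Check that the location is plausible. Position 38 is an established m5C site, and it is far from the 5′ end, where trimming leading Ts can create apparent retention.
6. Report the mean and spread across replicates as the m5C level at position 38, stating that it is an average over the cluster's transcripts.

You do not need to separate the genes or apply a mixture correction. One percentage for the cluster is appropriate.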